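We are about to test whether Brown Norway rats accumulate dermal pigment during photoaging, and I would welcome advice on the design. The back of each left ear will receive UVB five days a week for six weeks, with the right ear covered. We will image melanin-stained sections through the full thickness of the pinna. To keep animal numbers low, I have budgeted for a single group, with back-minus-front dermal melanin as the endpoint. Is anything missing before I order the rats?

Add a matched group that gets the same handling without UVB. Your subtraction assumes that the front of the ear stays at baseline. In C57BL/6J mice, however, the shaded dermis can lose melanin as the exposed dermis gains it, leaving the sum about normal. When baselines match and the loss equals the gain, subtraction reports twice the real increase. This pattern rests on one laboratory's work and may not hold in rats, so your design needs to test for it. The covered ear is only a secondary control, because systemic effects can reach it.

Stain both groups together and apply one threshold. In each section, trace the back and front dermis, keeping each epidermis separate. Express melanin-positive area per millimeter of pinna, because UVB thickening can dilute area fractions. Reduce the sections to one mean per region per rat.

Then calculate three treated-to-sham ratios with confidence intervals: back over back, front over front, and sum over sum. The first measures the local response, the second tests your intended reference, and the third tells you whether the ear accumulated dermal pigment overall.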